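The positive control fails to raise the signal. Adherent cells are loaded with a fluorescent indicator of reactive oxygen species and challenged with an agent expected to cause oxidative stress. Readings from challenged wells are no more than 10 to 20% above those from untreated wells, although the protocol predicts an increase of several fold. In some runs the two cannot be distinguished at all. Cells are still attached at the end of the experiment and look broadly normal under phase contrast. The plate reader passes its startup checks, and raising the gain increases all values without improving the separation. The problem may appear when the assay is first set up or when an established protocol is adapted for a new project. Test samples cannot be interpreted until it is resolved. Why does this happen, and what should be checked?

The likeliest cause is that the cells receive much less oxidant than intended. Hydrogen peroxide, the usual choice, deteriorates once diluted and is rapidly consumed by pyruvate, serum and dense cultures, so a change of medium or cell line can defeat a working protocol. Apply fresh oxidant in HBSS, or use 50 to 250 µM tert-butyl hydroperoxide, which persists longer.

Next comes high background from oxidized probe or medium, which extra gain simply amplifies. Assuming the probe is DCFH-DA, load a fresh aliquot at 10 to 20 µM for 30 minutes in the dark, wash, and read without phenol red. Poor loading is the third candidate. Serum esterases cleave the probe outside cells, and loaded dye leaks out, so load without serum and challenge immediately.

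One plate will separate these. Include unstained cells, probe without cells, and loaded cells with 0, 100, 300 and 1,000 µM peroxide in both buffer and the usual medium. Read from the bottom at about 485/530 nm every five minutes for an hour, subtracting blanks before calculating ratios. A response only in buffer implicates the medium, bright cell-free wells indicate oxidized probe, and loaded cells resembling unstained ones indicate failed loading.

If everything stays flat, check the pairing, since superoxide probes such as DHE and MitoSOX need menadione or antimycin A. Flow cytometry is the fallback for signals too weak for the reader.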